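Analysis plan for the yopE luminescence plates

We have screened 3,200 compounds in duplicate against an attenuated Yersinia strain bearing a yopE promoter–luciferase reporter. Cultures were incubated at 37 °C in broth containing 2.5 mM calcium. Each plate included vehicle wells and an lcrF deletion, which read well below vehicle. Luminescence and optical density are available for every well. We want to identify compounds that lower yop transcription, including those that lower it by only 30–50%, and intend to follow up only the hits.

The broth contained 2.5 mM calcium. Under this condition the secretion apparatus assembles but is not triggered to secrete Yops, so a compound's effect on the reporter does not depend on secretion feedback.

Modest hits are at risk when a yop reporter is used in low calcium as a proxy for secretion. There, the signal falls through feedback that appears, on limited evidence, to need a block of roughly 70% or more. Finding weaker inhibitors then means measuring secretion for every compound. Our plates involve no such intermediate step, and transcription is the quantity we want. We will therefore select hits from the reporter and confine follow-up to them, as intended.

1. We will subtract medium blanks and divide luminescence by optical density to give a normalized signal, L. Wells with clearly impaired growth will be flagged.

2. We will inspect each plate for positional effects and calculate Z′ from the vehicle and lcrF deletion wells. Expression is low in high calcium, but the deletion's lower reading shows that there is room to detect a decrease.

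3. We will calculate inhibition of LcrF-dependent expression as 1 − (L_compound − L_deletion)/(L_vehicle − L_deletion).

4. We will call a hit when both replicates lie more than three vehicle standard deviations below the vehicle mean. Plates too noisy to resolve a 30% decrease will be repeated.

5. We will retest hits in a dilution series and exclude toxic compounds. A constitutively expressed luciferase will identify compounds that interfere with light production.

6. We will confirm lower native yopE transcript levels by qPCR. Unrelated genes and virulence plasmid copy number will be checked to distinguish selective effects from general suppression or reduced gene dosage.

Confirmed compounds will be ranked by potency and reported as inhibitors of yop expression under these conditions. This question does not require a library-wide secretion assay.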